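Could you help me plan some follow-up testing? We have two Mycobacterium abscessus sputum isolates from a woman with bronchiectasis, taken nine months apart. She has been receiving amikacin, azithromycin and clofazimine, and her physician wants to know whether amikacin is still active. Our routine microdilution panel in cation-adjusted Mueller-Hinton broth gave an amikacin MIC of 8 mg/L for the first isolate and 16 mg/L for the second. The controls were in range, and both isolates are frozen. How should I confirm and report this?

Your broth panel is the right test, and so far it shows no meaningful change.

There is a situation in which I would distrust a steady broth MIC in this species, and that is when the drug is durlobactam. Resistance to it, especially through loss of PonA1, can be obvious on agar and nearly invisible in liquid. Your question is about amikacin, which acts on the ribosome and has established broth breakpoints. The durlobactam problem gives you no reason to change formats, so I would proceed as usual.

1. Subculture both frozen isolates, and check their purity and identity.
2. Prepare fresh suspensions and inoculate your usual panels to a final density of about 5 × 10^5 CFU/mL. Run the two isolates on the same day and panel lot, with drug-free wells and your quality control strain.
3. Incubate at 30 °C and examine the panels at three days. If control growth is insufficient, read again on day four or five.
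4. Record the lowest amikacin concentration that prevents visible growth, accepting the run only if quality control passes.
5. Divide the later MIC by the earlier MIC. Your present ratio is two, which is ordinary assay variation. A reproducible ratio of four or more would deserve investigation.
6. Apply your current breakpoints. Under the CLSI criteria for rapidly growing mycobacteria, 16 mg/L or less is susceptible, 32 mg/L is intermediate, and 64 mg/L or more is resistant.

If the repeat shows a large rise, sequence rrs, where mutations commonly cause high-level acquired amikacin resistance, and check that the isolates are the same strain. If it agrees with your first run, report both as susceptible to amikacin, with no significant MIC change. Test another isolate later if her cultures remain positive.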